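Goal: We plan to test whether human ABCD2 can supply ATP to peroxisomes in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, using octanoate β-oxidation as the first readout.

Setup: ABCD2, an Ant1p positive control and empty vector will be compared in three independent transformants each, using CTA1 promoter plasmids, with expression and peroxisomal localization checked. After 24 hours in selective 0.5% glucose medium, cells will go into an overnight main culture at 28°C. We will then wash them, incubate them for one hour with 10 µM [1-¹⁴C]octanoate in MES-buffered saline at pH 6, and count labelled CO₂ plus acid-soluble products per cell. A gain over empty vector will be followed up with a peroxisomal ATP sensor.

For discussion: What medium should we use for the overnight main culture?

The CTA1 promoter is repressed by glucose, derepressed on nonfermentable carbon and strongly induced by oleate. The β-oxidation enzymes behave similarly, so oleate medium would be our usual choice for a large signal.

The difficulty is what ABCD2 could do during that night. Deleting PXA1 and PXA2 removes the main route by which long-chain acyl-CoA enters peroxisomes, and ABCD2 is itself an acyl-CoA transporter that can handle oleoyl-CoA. Could it still move ATP while occupied with that substrate? We cannot assume so. A night on oleate would leave the cells with internal lipid that can keep supplying oleoyl-CoA after washing. If this competes with ATP for ABCD2, octanoate oxidation could stay at the empty vector level even though the protein can transport ATP. We would then never proceed to the sensor. A strong Ant1p result would give no warning, because Ant1p does not carry acyl-CoAs.

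That risk of a false negative matters more than maximal induction. Derepression on a nonfermentable carbon source should provide enough transporter and β-oxidation enzymes for a radioactive assay, and growth on ethanol needs none of the deleted genes.

We should use selective synthetic medium containing 2% ethanol and the required supplements at pH 6, with no oleate, Tween 80 or other fatty acid source. Before interpreting a negative result, we should confirm that ABCD2 is detectable in these cells and that Ant1p clearly exceeds empty vector.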